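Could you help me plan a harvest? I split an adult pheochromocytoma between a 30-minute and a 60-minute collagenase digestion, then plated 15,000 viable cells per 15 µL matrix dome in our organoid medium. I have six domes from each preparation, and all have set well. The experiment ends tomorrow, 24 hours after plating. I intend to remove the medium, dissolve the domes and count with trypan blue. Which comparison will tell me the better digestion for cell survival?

Recover every dome in exactly the same way, because uneven cell loss during collection would look like a difference in survival.

Your dome harvest suits this experiment. Collecting from the whole well matters in longer pheochromocytoma cultures, where cells can begin leaving the matrix at around a week, form organoids outside at two, and leave a dense cluster inside at four. At 24 hours, your cells are still in the gel.

1. Remove the medium and dissolve each dome in the same volume of cold recovery solution for the same time, alternating between the groups.
2. Pellet the cells, disperse any clumps gently and resuspend in a known volume small enough for reliable counting.
3. Count live and dead cells promptly, with the labels concealed.
4. Calculate viable recovery as live cells recovered divided by 15,000. Report percentage viability too, although it overlooks cells that have disintegrated.
5. Compare the group means and their spread.

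Favour the digestion with higher viable recovery, and confirm the choice on your next tumour.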